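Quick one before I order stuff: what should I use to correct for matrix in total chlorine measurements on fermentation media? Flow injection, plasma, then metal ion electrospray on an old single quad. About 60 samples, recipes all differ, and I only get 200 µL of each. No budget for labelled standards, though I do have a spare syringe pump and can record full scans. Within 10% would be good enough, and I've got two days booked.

Use dilution plus a single standard addition for each sample. With different recipes, no one matched calibration will do, and media usually contain enough chloride to dilute heavily.

1. Dilute 20 µL a hundredfold in ultrapure water. Screen a few contrasting recipes and adjust so that spiked samples stay within the linear range.
2. Split each dilution, adding ammonium chloride standard to one half to double or triple the signal, and equal water to the other.
3. Inject the pair back to back in duplicate. At two minutes each, that takes about eight hours. Run a blank and standard every ten samples.
4. Multiply the added concentration by the blank-corrected unspiked area, divide by the increase in area, and apply your dilution factor.
5. Repeat five awkward samples at a second dilution. If they disagree by over 10%, dilute further. If organochlorines matter, confirm that one responds like chloride.

If you're ordering the metal salt, choose low-chloride lead nitrate. Lead favors chloride and tolerates phosphate better than barium. Aim for under about 500 µmol/L phosphorus after dilution, and let the spikes confirm that's enough for your media.

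Record full scans to watch the reagent ions, but don't divide by them to correct for matrix. With lead, phosphate depletes them much more than the chlorine signal, probably because the lead phosphate ion it forms still ionizes HCl, so results would read high.

If the first dozen varied samples show spike recoveries of 95 to 105%, external calibration with spot checks will do. The spare pump can tee in standard before the plasma to save pipetting, though manual spikes are easier to get right in two days.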